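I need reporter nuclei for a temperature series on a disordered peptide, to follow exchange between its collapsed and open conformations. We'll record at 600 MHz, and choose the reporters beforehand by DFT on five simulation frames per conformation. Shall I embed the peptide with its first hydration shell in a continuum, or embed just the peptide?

Keeping the shell means treating a few fleeting arrangements as typical. Whatever is accidental in them becomes variation within each group and, unlike a fixed offset, survives comparison between groups. Chance water contacts could thus blur collapsed into open, and I'd overlook good reporters.

With only five frames each, explicit waters can destroy most of the separation, so I'll embed just the peptide (ε = 78.4), although its amide proton shifts will come out low. Labs disagree about this effect, so I'll compare scatter under both treatments for a few residues. Cheap predictors such as SPARTA+ go first, as they can match or beat DFT here. Then I'll test all nuclei, whatever their type, for a difference exceeding 3.29 pooled standard deviations.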